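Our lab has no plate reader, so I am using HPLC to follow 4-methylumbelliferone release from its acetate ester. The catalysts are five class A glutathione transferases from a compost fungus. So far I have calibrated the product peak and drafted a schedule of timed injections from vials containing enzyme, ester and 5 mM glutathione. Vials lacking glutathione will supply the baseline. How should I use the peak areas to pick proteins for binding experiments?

Product peaks from glutathione-free vials can represent real catalysis, because these enzymes can slowly cleave the ester unaided. Glutathione speeds some isoforms and leaves others undetectable, so your baseline could erase useful candidates. Incubate about 2 µM enzyme with 200 µM ester for an hour, with and without glutathione, pairing each condition with its own enzyme-free vial. Plot product against time and accept any protein whose initial slope clearly exceeds its matching blank in either condition. Once a mock purification rules out host esterase, measure binding through inhibition of the glutathione-free reaction.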